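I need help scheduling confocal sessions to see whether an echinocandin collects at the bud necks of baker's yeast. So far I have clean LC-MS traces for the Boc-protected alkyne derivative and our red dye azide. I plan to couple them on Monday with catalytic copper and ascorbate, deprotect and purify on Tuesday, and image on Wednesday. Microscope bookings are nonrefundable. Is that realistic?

Book only after LC-MS shows a dye-absorbing product at the summed reactant mass, because Monday's reaction could leave you without a probe. Echinocandins can bind metals, and groups that Boc leaves exposed may still capture your catalyst. Put a copper ligand in the first attempt. I would start with 0.2 equivalents of copper(I) iodide premixed with 0.2 of 2,2′-bipyridine, plus 0.4 of ascorbate, under argon. Sample at two hours. Not every laboratory encounters this failure, so run a tiny ligand-free reaction alongside to see whether yours does.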